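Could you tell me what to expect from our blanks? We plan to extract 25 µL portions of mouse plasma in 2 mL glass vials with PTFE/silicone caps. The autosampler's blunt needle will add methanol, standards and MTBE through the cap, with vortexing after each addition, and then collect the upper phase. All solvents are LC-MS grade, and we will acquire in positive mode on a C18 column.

Your caps rely on a thin protective layer, and your method keeps making holes in it. Once any such layer is broken, the liquid meets whatever lies behind it, and shaking carries anything soluble back into the sample.

Here the needle fractures the PTFE, and each vortex with MTBE rinses the silicone backing. Expect blanks full of intense polysiloxane peaks, spaced 74.019 Da apart, however pure your solvents are. In plasma extracts, these can suppress lipid signals and take up fragmentation scans, making minor lipids seem scarce or absent.

Replace the septa with plain PTFE discs that have no backing. Polysiloxane peaks should fall a hundredfold or more, although the size may vary with supplier and puncture count. Change to a conical side-port needle (point style 5) as well, because a blunt one sometimes punches out bits of disc and clogs. The discs work even though they don't reseal, provided that you keep waiting vials at about 4°C and process them promptly. Confirm the improvement with blanks that receive every puncture and every vortex.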